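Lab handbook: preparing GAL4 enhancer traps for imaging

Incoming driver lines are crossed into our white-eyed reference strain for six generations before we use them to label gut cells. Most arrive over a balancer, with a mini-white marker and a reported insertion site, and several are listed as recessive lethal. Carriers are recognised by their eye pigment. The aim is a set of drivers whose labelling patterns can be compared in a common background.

Maintain a separate subline for every pigment level, and choose among them by insertion-specific PCR. A dark, unlisted insertion can mask a pale driver until recombination parts them.

1. Compare flies of matching sex and age at each cross, because both affect colour.
2. Breed each shade separately, including the faintest. Keeping only red flies may lose the driver, and pooling leaves a mixture.
3. Once larvae appear, test the parents with a transposon primer paired with a flanking primer. Only this product establishes location. Lethality does not, since either insertion may kill homozygotes.
4. Include transposon-internal and genomic reactions, plus donor and recipient DNA, to distinguish an insertion elsewhere from failed PCR. If no subline has the junction, return to the donor.
5. Cross positives until just one shade persists, then genotype again, because early carriers may hold both insertions.
6. Treat host-gene mRNA as supporting evidence only. Correct heterozygotes may be slightly low, and incorrect lines can even be high.

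The evidence comes from a single stock and does not make pale generally correct. Tightly linked or similarly coloured insertions require mapping or a copy-number assay.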